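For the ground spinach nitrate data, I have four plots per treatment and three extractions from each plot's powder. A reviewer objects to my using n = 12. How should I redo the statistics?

The reviewer is right: your n is 4 per treatment. Treatments were applied to plots, so the three extractions are technical replicates that tell you only about subsampling and assay precision. Counting them as independent usually makes standard errors and p-values too small.

Average the three extractions to get one value per plot, then analyze those means. For a completely randomized layout, use one-way ANOVA, or Welch's t-test if there are only two treatments. If the plots were blocked, include block, for example aov(nitrate ~ block + treatment, data = plot_means) in R, with both coded as factors. Keep any factorial or split-plot structure in the model. Follow with Tukey's test for all pairs, or Dunnett's for comparisons against a control. Check the residuals, and log-transform the plot means if the spread grows with the mean, as it often does for nitrate.

A mixed model on all the extractions, with a uniquely labeled plot as a random effect, is also valid. With balanced data it normally gives the same treatment test, so I'd bother only if some extractions are missing or you want variance components. As a check, with k treatments the error degrees of freedom should be 3k without blocks, or 3(k − 1) with four complete blocks.

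Recalculate the error bars from the plot means, show the four points per treatment, and report differences with 95% confidence intervals. The treatment means won't change, but some comparisons may lose significance. Describe those as inconclusive if the intervals still include differences that matter. The triplicates remain useful for reporting the within-plot coefficient of variation.

Your response could read: "We agree and have reanalyzed the data with the plot as the experimental unit. Three extractions per plot were averaged before analysis (n = 4 plots per treatment), and the figures and conclusions have been revised accordingly."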